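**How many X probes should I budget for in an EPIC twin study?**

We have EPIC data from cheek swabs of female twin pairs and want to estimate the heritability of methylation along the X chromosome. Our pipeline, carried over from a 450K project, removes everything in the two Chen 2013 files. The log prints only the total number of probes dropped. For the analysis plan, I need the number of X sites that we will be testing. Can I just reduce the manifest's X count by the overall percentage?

**Best answer**

Applying the overall percentage is the usual shortcut, but it assumes that the exclusion files cover all chromosomes alike. Chen's polymorphic file contains no X or Y probes. Its cross-reactive file contains both, so a combined filter removes some X probes and looks as though it worked. Meanwhile, variants under the remaining probes could pass for heritable methylation in your twins.

Join each file separately to your EPIC manifest by probe ID, then count unique IDs per chromosome. Read a zero on X as missing coverage. Choose a recent EPIC variant annotation that does have X entries, ideally one considering the last five probe bases and the extension site. Get an EPIC cross-reactive list too, since 450K files cannot cover the added probes.

At a minor allele frequency above 1%, the 450K loses around 150–180 X probes to polymorphisms, or 1–2%. EPIC's numbers will differ, so put your own count of surviving probes in the plan, along with the annotation version and threshold.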